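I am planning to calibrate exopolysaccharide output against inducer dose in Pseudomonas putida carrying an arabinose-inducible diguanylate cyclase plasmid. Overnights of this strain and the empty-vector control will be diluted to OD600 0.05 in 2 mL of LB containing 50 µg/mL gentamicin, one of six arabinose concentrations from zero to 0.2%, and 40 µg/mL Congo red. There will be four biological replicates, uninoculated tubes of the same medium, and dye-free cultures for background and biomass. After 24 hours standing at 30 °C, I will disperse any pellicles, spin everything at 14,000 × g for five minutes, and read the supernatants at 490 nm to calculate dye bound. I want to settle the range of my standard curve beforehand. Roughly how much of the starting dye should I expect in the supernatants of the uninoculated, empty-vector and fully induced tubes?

Dye missing from a supernatant counts as polysaccharide only if it would otherwise have stayed in solution, so the uninoculated tube is the one to predict first. Congo red at 40 µg/mL ordinarily stays dispersed in broth. LB is well above the acidic pH at which it turns blue, arabinose is uncharged, and your dye-free cultures cover background absorbance. In plain LB, I would expect nearly all the dye to remain, with modest removal by empty-vector cells and much more after induction.

Your tubes also contain gentamicin, which carries several positive charges, while Congo red carries two sulfonates and stacks into negatively charged aggregates. The dye is about 57 µM, giving roughly 115 µM of negative charge. Gentamicin is around 100 µM, giving perhaps 300 to 400 µM of positive charge. That is ample to bridge and neutralise all the dye. The salt in LB will weaken the attraction, but multivalent ions can bind such stacks despite it, and they have 24 hours to aggregate before a spin that will pellet them along with the cells.

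If that happens, the medium alone removes most of your dye. Subtracting the uninoculated value would not rescue the calibration, because little would remain for the polysaccharide to take, and the six doses would be squeezed together near the floor. Against a fresh, unspun standard, even the empty vector would look like a strong producer.

My expectation is therefore that all three supernatants will be low, perhaps a quarter of the starting dye or less, with the empty vector close to the uninoculated tube and full induction only slightly lower. Substantial precipitation seems more likely than not, but that fraction is a rough guess.

Make your standards from zero to 40 µg/mL in gentamicin-free LB, with several below 10. Before growing anything, stand sterile dye medium with and without gentamicin for 24 hours, then spin and read it. If the loss appears, grow the cultures without dye and stain the washed pellets in antibiotic-free buffer.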